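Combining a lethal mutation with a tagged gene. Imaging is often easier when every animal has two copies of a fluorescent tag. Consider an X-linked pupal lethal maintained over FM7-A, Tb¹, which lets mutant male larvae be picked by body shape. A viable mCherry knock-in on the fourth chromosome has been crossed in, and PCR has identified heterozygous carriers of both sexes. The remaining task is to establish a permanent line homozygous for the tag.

Change the balancer before selecting homozygotes. An intercross would ordinarily make a quarter of the sons homozygous, but here essentially none are. FM7-A is a two-piece X;4 translocation, and its males depend on an unmarked fourth chromosome that holds the X tip and rDNA. Two tagged fourths leave no place for it, and the lethal eliminates all other sons. Cross carrier females to GFP-marked FM7c males, keep the non-Tubby daughters, and maintain the lethal over FM7c. Then intercross tag carriers and identify homozygotes by PCR, thereby also excluding the translocated fourth.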